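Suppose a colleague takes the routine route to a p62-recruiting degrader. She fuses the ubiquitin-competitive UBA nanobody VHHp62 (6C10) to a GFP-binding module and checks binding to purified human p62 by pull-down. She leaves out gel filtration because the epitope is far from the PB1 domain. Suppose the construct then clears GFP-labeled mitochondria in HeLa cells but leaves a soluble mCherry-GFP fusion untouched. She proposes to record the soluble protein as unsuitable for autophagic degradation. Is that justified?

It is not, because the binder may be the limitation. This nanobody breaks up p62 oligomers despite its distant epitope, and a pull-down would not reveal that. Soluble cargo requires recruited p62 to oligomerize, whereas a mitochondrion provides a scaffold that partly substitutes. Her positive control therefore says little about her soluble target. Lost assembly probably explains the difference, but blocked ubiquitin binding remains possible.

The omitted column run should have come first. She should run p62 with increasing nanobody, alongside nanobody alone and the assembly-defective K7A/D69A mutant, and examine all fractions on gels. Once precipitation and proteolysis are excluded, intact p62 shifting from the void toward the mutant shows disruption.

To judge the cargo itself, she should fuse p62 directly to the GFP-binding module and score red-only puncta and protein loss at 72 h. Any clearance should be confirmed as dependent on p62 and ATG5 using knockouts. If the direct fusion works, she should keep the target and first try a binder that preserves assembly and ubiquitin binding.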